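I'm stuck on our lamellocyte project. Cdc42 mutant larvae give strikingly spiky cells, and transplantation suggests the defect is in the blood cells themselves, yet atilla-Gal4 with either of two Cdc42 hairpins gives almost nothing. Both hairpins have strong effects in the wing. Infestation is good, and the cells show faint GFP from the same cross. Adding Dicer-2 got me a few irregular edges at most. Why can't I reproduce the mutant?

My best bet is that atilla-Gal4 is too weak and comes on too late, so I'd cross both hairpins to Tep4-Gal4 (Bloomington 76750), keeping Dicer-2. Although known as a progenitor driver, it stays active in lamellocytes, more strongly than atilla-Gal4, and Cdc42 RNAi with it should give spiky cells.

Your faint GFP and the small gain from Dicer-2 fit weak expression. Timing probably matters too. Atilla appears as lamellocytes differentiate, so the hairpin starts working in cells that already contain Cdc42 and are already changing shape. RNAi cannot remove that protein, whereas wing cells have days of growth and division to dilute it.

Less likely, Cdc42 is needed in other hemocytes that influence lamellocyte shape, which transplanting a mixed population wouldn't distinguish. Tep4-Gal4 largely spares plasmatocytes, so if it fails, try He-Gal4 and HmlΔ-Gal4, or srp-Gal4 for earlier broad coverage. Hml is off in lamellocytes but acts in the plasmatocytes that give rise to many of them.

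Raise the larvae at 25°C, shifting to 29°C after hatching only if the effect is weak. Infest as usual, and compare phalloidin-stained cells at 48 hours with the mutant and driver-only controls at the same temperature. Include frl or Rac2 RNAi as a positive control. Score the percentage of spiky cells per larva blind, since an average shape measurement can hide an affected subset. Identify lamellocytes by Atilla staining so that you include those that have lost GFP, and count them, since knockdown in progenitors could reduce their production.

The quickest way to separate the causes is to cross atilla-Gal4 to dominant-negative UAS-Cdc42.N17 in parallel, since it doesn't depend on protein turnover. Spiky cells would suggest that lingering protein is the obstacle, although N17 can affect related GTPases. Success with Tep4-Gal4 alone won't distinguish timing from strength. An improvement with two copies of atilla-Gal4 would point to dose.

If knockdown still fails, use an early driver with Cas9 and Cdc42 guides. I'd also rescue the mutant with wild-type UAS-Cdc42 in hemocytes, which tests where the gene acts and excludes another mutation on that chromosome. For now, the negative RNAi is no reason to doubt your transplantation result.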